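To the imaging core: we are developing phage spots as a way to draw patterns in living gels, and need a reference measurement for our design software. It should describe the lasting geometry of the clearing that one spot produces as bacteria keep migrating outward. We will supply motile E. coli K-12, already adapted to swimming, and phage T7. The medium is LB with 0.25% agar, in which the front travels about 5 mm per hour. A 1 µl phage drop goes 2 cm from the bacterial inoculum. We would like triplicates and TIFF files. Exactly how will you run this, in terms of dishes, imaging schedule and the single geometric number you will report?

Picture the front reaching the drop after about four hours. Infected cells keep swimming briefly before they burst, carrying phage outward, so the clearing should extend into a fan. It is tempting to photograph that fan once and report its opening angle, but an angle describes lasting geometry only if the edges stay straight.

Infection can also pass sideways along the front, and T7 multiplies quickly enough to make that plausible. The medium, though, is LB in 0.25% agar, where the front advances by eating attractants and swimming toward what remains. Would its direction stay radial beside a patch of dead cells? Attractant goes unconsumed there, so both flanks should veer inward, opposing the sideways spread of infection.

That argument makes closure possible without telling us whether or when it occurs. The outcome is an empirical matter, and the experimental evidence so far is limited: the fan usually stops widening, and its flanks rejoin after about 30 hours and 15 cm of travel. Infection persists in a small patch of the front, trailing a thin cleared stripe. We can see whether your cells do this by subtracting consecutive frames and tracking the gap at the front, provided we give them enough room.

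We will inoculate three 24.5 cm square dishes near one corner, place phage 2 cm toward the centre, and collect TIFFs every 15 minutes for about 48 hours, with mineral oil against drying. We will report the stripe's steady width in millimetres, taken only once it stops changing, because the early fan is likely to be temporary.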